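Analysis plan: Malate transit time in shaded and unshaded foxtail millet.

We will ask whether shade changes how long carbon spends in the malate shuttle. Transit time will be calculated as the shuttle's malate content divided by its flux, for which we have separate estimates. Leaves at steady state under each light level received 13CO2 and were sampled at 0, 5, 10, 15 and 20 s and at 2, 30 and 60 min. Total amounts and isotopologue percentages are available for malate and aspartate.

A transit time based on the final extent of malate labelling could be too long, perhaps twofold or more, because slowly labelled malate outside the shuttle would enter the numerator. If that excess varies with light, it could also create or conceal a shade effect.

We will therefore size the pool separately for each treatment. After confirming that unlabelled aspartate (m0) decays in one phase towards zero, we will regress malate m0 (%) on aspartate m0 (%) across individual 0–20 s samples and inspect the residuals. Aspartate is almost wholly photosynthetic and has the same precursor, so the intercept, a, estimates the percentage of malate outside the shuttle. With total malate T and flux J:

Transit time = T × (100 − a)/(100 × J).

Uncertainty in a, T and J will be propagated. We assume that shuttle malate and aspartate label at similar rates, and slower malate would make our times too short.

Existing evidence is mixed, and the regression is untested at low light, where the excess may be small. We will repeat the calculation with the plateau as an upper limit and report whether our conclusion changes.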